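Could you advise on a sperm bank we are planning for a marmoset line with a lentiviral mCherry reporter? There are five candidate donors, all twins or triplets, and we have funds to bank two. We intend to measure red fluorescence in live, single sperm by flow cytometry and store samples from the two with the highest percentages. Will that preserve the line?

You could end up banking a non-carrier. In EGFP marmosets, a non-carrier with a transgenic littermate can show about a third of his sperm as fluorescent, outscoring a transmitting founder. Whether mCherry behaves likewise is unproven, so start with DNA testing and check it against flow on the same ejaculate. Run transgene PCR on sperm, with host-gene, wild-type and diluted carrier controls. Confirm on skin fibroblasts frozen, thawed and recultured for at least 5 days, since blood and untreated skin contain littermate cells. Bank donors that are positive in both tests.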